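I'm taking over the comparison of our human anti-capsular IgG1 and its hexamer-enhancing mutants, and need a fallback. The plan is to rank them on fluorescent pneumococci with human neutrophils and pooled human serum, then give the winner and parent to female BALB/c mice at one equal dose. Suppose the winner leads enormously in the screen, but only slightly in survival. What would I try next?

Before blaming the mutant, I should list what changes between the two experiments. One thing is the species providing the system that the engineering is supposed to recruit. An enhancement can look spectacular with a system that the original barely engages, and ordinary with one that it already uses fairly well. So a small difference could mean that the baseline has risen.

My baseline is the parent, and the system is complement. Wild-type IgG1 with hardly any activity in human serum can drive phagocytosis in mouse serum and protect mice. Complement is probably the reason, although the evidence comes from only one antibody and its variants. If I overlooked that, I might abandon a good mutant, or make more of them to repair a failure that never occurred.

My next step would be to repeat the selection with 2.5% BALB/c serum, which works with human neutrophils, beside 2.5% IgG/IgM-depleted human serum. Better still, I'll include it the first time. Every antibody gets a twofold titration from 8 µg/mL, and each serum gets its own control series heated at 56°C for 30 minutes. I'll keep raw fluorescence, because normalizing to the parent would erase the very change I'm looking for. If this explanation holds, the parent should improve in mouse serum and lose that gain on heating. Then I'll compare bacteremia and survival with the parent at the mutant's dose and threefold higher.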